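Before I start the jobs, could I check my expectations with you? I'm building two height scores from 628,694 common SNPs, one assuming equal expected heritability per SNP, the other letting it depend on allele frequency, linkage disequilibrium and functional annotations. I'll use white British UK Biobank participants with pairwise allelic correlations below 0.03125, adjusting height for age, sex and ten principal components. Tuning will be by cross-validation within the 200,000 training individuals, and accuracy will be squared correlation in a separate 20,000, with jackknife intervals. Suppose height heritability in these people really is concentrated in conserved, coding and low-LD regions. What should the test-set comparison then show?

The signal begins with causal height variants and reaches the score through the SNPs that tag them. Some is lost at this step, especially from rare variants and low-LD regions where proxies are scarce. That could limit the richer model's advantage, but erasing it would require the enrichment to be almost invisible among 628,694 common SNPs. This is unlikely, since many enriched sites will be included or tagged by close neighbours, and both models use the same panel.

The phenotype can also carry ancestry-related and geographic differences into both training and test sets, allowing a score to gain accuracy by recognising population structure. Height does show such gradients. However, restriction to white British participants and adjustment for ten principal components remove much of this, while the relatedness threshold excludes close family resemblance. The remainder would have to be captured preferentially by one model, by roughly a percentage point or more of height variance, to mimic the expected gap. Residual structure is likely to contribute less than that, and similarly to both scores.

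During fitting, the equal-heritability model shrinks all standardised effects alike, discarding too much signal in enriched regions and retaining too much noise elsewhere. The richer model allocates shrinkage more appropriately. With 200,000 people, most individual effects are still uncertain enough for that prior to matter. Tuning stays within the training set, so, with the heritability parameters also estimated without the test individuals, the final correlation is a fair comparison.

The test set should therefore show a modest but clear advantage for the frequency, LD and annotation model. Rough expectations are a squared correlation of 0.3 to 0.4 and a relative gain of 5–15%, depending on the fitting method. A gain of that size should be detectable in 20,000 people. The jackknife should be applied to the paired difference, since the separate intervals can overlap despite a real improvement. The jobs can proceed as planned.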